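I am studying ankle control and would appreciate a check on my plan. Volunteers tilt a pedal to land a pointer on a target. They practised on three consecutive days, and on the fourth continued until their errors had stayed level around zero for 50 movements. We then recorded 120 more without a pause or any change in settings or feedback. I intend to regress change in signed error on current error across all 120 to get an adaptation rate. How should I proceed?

Go ahead with all 120 movements, as you planned.

A full-series regression misleads when the recording includes someone's first encounter with a mapping. They start with a run of large errors in one direction, and that run controls the slope, so the rate mostly describes learning the device. In that case you would restrict the fit to each person's later, stable trials.

Your volunteers had already reached stable errors around zero, and recording continued directly under the same conditions. The learning therefore took place before your data begin. Searching for a cutoff would offer no benefit, and dropping movements would make the estimate less precise.

For each volunteer, order the signed errors and form the 119 successive differences. Fit e[t+1] − e[t] = b0 + b1·e[t], using robust regression if there are occasional slips. Report −b1 with its confidence interval, and state that the whole recorded block was used.

When interpreting it, remember that uncorrelated errors give a value near one without any correction. Compare it with shuffled versions of the same series, and describe it as an index.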